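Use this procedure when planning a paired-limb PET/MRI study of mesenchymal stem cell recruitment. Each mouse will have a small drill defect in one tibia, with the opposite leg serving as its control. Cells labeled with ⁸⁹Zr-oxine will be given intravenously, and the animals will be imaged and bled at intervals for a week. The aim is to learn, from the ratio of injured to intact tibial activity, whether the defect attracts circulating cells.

1. Include deferoxamine in the animal protocol. Zirconium released from the cells enters blood and is taken up by bone in both legs. A ratio does not cancel this added signal, and MRI cannot tell which radioactivity is inside cells. Deferoxamine takes away almost all the false bone signal in about three days.

2. Run a seven-day culture of labeled cells with and without the chelator. Record viability and the radioactivity of cells and medium, since nobody has established that prolonged exposure leaves cells and label intact. If either viability or retention declines, try a lower exposure or use donor-specific qPCR to confirm tissue numbers.

3. Assign mice to a main chelated group and an unchelated comparison group. The opposite leg cannot fill this role, because the drug reaches both legs.

4. Dose the main group at 50 mg/kg intramuscularly 30 minutes before cell injection, then three times each day through the final session. Make day 3 and later your primary bone readings, since the drug does little in the opening four hours. Do not swap in oral deferiprone, which is the choice for ⁶⁸Ga but removes only about half of free zirconium's knee uptake.

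5. Check clearance in mice injected with free ⁸⁹Zr, both treated and untreated. Do not use their residual uptake as a correction, because it does not represent your cells' background.

6. Validate the blood curve against donor qPCR, using percent injected dose per gram = 100 × cells per gram ÷ cells injected. Compare areas under the curves, since correlation misses errors of scale. Chelation should shrink total blood signal about sixfold.

7. After the last scan, count marrow and bone separately for each tibia, and measure donor cells independently, including at the defect. Label can linger in dead cells with unbroken membranes.

8. Report recruitment if the injured side exceeds the intact side in both the chelated images and the donor counts. If the excess appears only in unchelated mice and the counts show none, attribute it to escaped zirconium.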